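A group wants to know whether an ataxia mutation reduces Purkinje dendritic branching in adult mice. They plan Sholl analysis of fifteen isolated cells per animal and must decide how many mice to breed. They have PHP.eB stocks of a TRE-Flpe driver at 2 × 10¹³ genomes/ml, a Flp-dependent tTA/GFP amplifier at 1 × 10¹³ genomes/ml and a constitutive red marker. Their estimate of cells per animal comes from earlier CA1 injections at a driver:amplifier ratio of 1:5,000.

**Question 1. Can the CA1 yield be used to plan the breeding?**

No, because that mixture will probably leave too few Purkinje cells to analyse. An infected cell stays dark until leaked Flpe recombines an amplifier and starts positive feedback. Genome copy number, promoter activity and TRE leakiness differ among cell types, and Purkinje cells need about 1:30, over 150 times the planned driver. Even then, expect only around a tenth of transduced Purkinje cells to light, sometimes one or two per section. These cerebellar figures have limited support, so the group needs its own pilot.

**Question 2. What should go into the pilot tubes?**

The ratio is (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). Use 3 µl of amplifier, 1 µl of diluted driver and 1 µl of twofold-diluted marker. A twentyfold driver dilution gives (2 × 10¹³ × 1 ÷ 20) ÷ (1 × 10¹³ × 3), or 1:30. Bracket this with 6.7-fold and 67-fold dilutions, giving about 1:10 and 1:100. The amplifier stays at 60% in every tube, because thinning the whole mixture reduces activation nonlinearly. Inject about 250 nl into the cerebellum, with replicate animals for each ratio, and examine native fluorescence after three weeks.

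**Question 3. How does the pilot lead to a branching comparison?**

Count green cells among red Purkinje cells in both genotypes. If red is strong and green is rare, add driver. If red is weak, investigate delivery or tropism, and consider another serotype if the cells remain unlabelled. Choose the ratio that gives separable arbors slightly away from the dense centre, since overlapping trees corrupt Sholl counts. Then count complete arbors per mouse to see whether fifteen is realistic, and use that yield with the variation between animals to plan breeding. Keep survival times matched, and check cell health if they lengthen, because prolonged tTA and Flpe expression may be toxic.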